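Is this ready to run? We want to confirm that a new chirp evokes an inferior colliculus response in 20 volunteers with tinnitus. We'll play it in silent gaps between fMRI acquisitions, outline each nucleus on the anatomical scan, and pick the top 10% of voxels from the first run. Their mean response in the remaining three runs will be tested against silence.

Scanner noise could mask a chirp, but your silent gaps take care of that. You do rely on a single extraction method, whose influence your error bars will omit. That matters when a claim rests on relative amplitudes: a tinnitus excess over controls can vanish on moving from hand outlines and top voxels to a template and fixed voxels, with the outline apparently affecting the groups unequally.

You are asking only whether a response exists, and testing it on runs that had no part in choosing the voxels. That is the textbook use of an independent localiser. If nothing responds, those voxels should average zero in the later runs, however they were picked. Go ahead as written, with one mean per volunteer and a one-sample test.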